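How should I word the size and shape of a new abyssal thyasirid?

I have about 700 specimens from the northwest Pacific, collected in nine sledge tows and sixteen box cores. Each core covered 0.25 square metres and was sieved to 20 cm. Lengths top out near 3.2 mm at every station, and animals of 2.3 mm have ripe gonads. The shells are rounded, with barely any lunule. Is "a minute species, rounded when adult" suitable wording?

Best answer: The customary reasoning is that a repeated size ceiling plus ripe gonads equals full size, but all your stations share the same sampling bias. Sledges skim, cores cover little ground, and bivalves can go on growing and changing shape after they first breed. I would do the following, giving most effort to step 2.

1. Make a table of lengths for each gear, with penetration, sieved depth and area.
2. Track down regional trawls that bit deeply and brought up lots of sediment, including old expedition material. Look through large thyasirids assigned to other species, as yours could be among them. If deeper core layers are available, sieve them separately. Further shallow tows will add much less.
3. Work out what the cores leave open. With no large animals in area A, the 95% upper density limit is roughly 3/A. Your 4 square metres still allow 0.75 per square metre. Patchiness would allow more, and nothing below 20 cm has been tested.
4. Lay out a growth series and graph proportions against length. Smaller shells can be less angular, with a fainter lunule, posterior sulcus and sculpture, and the lateral pouches can be less lobed. That can even suggest the wrong genus. If proportions are still shifting at 3.2 mm, do not call the shape final.
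5. Tie any larger specimens to yours using prodissoconch size and sculpture, or DNA.
6. State maximum and ripe sizes separately. Lacking deep, large-volume samples, use: "Shell to 3.2 mm in the material examined, with ripe gonads at 2.3 mm. The gear may have missed larger individuals, so full-grown size and shell form are unconfirmed."

Present bigger adults only as a possibility. The evidence amounts to a few field observations, with no correction factor. Burial, rarity and patchiness are untested explanations, and records below 20 cm involve much larger thyasirids. Sledges can catch shells bigger than yours, and plenty of species are truly minute. If deep hauls also stop near 3.2 mm, your wording becomes much safer.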